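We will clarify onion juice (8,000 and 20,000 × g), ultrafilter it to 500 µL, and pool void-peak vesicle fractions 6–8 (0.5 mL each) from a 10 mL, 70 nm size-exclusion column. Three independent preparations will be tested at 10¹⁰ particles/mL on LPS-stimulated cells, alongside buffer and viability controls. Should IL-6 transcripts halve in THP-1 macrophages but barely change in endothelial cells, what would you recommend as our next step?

The main question is whether anything besides vesicles reaches the cells in an active amount. Centrifugation removes debris but leaves soluble proteins, sugars, flavonoids and sulfur compounds. Ultrafiltration passes most free small molecules while concentrating proteins alongside vesicles. The column then separates them: a 500 µL load is only 5% of the bed, and ordinary proteins enter 70 nm pores and elute well after the void peak. Heavy contamination would require overloading or pooling far into the later peak, and neither is indicated. Some large aggregates or pectin could accompany the vesicles, which justifies an attribution check but does not make soluble protein the likely cause.

The filter, resin and tubes can also adsorb vesicles, while concentration can aggregate some. These effects mainly reduce yield, and dosing from counts of the final pool largely accounts for that. Both cell types also receive the same material. The column buffer is covered by the buffer control, and the viability control addresses cell loss.

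Finally, the preparation might bind LPS and weaken the stimulus. That would need to remove much of the active LPS and would tend to reduce both responses, unless the endothelial stimulus were saturating. The selective effect makes it less likely. Macrophages take up particles avidly and regulate IL-6 differently from endothelial cells, so the contrast is biologically unsurprising.

If the halving holds across the three preparations with unchanged viability, it supports a macrophage-selective reduction of IL-6 expression by the vesicle fraction at this dose. The next step is a dose-response experiment in THP-1 macrophages, roughly 10⁹ to 3 × 10¹⁰ particles/mL, measuring secreted IL-6 alongside transcripts. Including later protein fractions and a vesicle-depleted pool at matched volumes will show whether activity follows the particles, as expected. The isolation needs no redesign, and uptake or signalling studies can follow once the protein-level effect is confirmed.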